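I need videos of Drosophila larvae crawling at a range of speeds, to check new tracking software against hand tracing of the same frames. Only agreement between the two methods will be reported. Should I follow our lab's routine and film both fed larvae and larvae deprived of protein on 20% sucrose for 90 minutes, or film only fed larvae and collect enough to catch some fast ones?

The first option uses a treatment that alters several things at once, which normally makes its effects easy to misattribute. Larvae on that much sugar are probably short of water as well as protein, and since a spell on water slows them again, calling their speed protein hunger would be unsafe.

That error requires a claim about why they move, though, and you are making none. The software and the person tracing see identical frames, so the animal's motive cannot change whether they agree.

Use the sucrose routine, which gives you fast tracks with less filming. Trace clips from across the speed range without seeing the software's output, and plot the difference between methods against their mean.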